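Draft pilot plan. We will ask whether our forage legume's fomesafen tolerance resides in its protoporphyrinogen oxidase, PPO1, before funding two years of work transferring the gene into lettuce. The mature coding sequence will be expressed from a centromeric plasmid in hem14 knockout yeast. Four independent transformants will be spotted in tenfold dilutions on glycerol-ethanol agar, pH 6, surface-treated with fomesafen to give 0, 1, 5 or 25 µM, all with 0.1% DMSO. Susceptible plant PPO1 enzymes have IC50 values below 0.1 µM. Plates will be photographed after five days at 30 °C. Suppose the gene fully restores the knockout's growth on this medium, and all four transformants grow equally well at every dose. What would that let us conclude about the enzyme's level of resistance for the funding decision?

The tempting reading is that growth at 25 µM, against a susceptible IC50 below 0.1 µM, means more than 250-fold resistance. Could the yeast be growing without needing the enzyme? Glycerol and ethanol require respiration, hence heme, and the gene restores growth, so I accept that it works. Four independent transformants also make a chance resistance mutation implausible, and DMSO is constant throughout.

But an IC50 describes enzyme directly exposed to inhibitor, whereas my 25 µM is a nominal concentration in agar. Fomesafen is an acid with a typical quoted pKa near 3, so at pH 6 only about one molecule in a thousand is neutral and readily permeant. Trapping in the less acidic cytosol could offset slow entry, but yeast also has effective drug efflux pumps. I can't say that the compound is excluded, only that nothing here shows it reaches the enzyme.

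The endpoint differs too. In plants, fomesafen kills largely because accumulated porphyrin generates singlet oxygen in light, so partial inhibition can be lethal. In a presumably dark incubator, yeast need only make enough heme to form a spot in five days. Even a centromeric plasmid might supply enough spare activity to hide substantial inhibition.

Does anything in the design separate these explanations from resistance? The untreated plate shows complementation, and the replicates all share the same uptake and efflux. With no dose reducing growth, I have no evidence that the assay can detect inhibition at all. A fully susceptible PPO1 could give identical photographs, with the legume owing its tolerance to metabolism or to PPO2.

I am therefore confident that this result would show a functional PPO but establish no level of resistance, not even a lower bound. I would not fund the transfer on it. I would add a known susceptible plant PPO1, ideally lettuce's, in the same vector and on the same plates, and count the legume's growth as evidence only if that control is inhibited at comparable expression. If the control also grows throughout, I would compare the two enzymes' IC50 values directly before committing the two years.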